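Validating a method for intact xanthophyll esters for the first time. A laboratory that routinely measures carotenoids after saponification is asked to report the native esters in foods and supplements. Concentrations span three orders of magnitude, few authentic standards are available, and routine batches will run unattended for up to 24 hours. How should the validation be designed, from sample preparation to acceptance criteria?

I'd validate fully for a few representative esters, report the rest as parent xanthophyll equivalents, and use your saponification method as the cross-check. Fix the criteria beforehand, using these as starting points.

1. Choose a fruit, a fatty food and each supplement format. Extract to colourlessness under dim light with 0.1% BHT and no alkali. Beadlets usually need warm water or enzyme treatment first. An extra extraction should yield under 2% more.

2. Establish solution stability before precision. A cold tray that suits saponified extracts can cost you much of a diester's signal within hours, probably through crystallisation, even with MTBE present. Set it to 20 °C and rely on BHT against oxidation. Losses will probably vary with ester, concentration and matrix, so test your own. Try 1:1 methanol/MTBE, injecting your weakest and richest extracts, undisturbed, hourly from 0 to 6 hours, then at 12, 24 and 30 hours. Accept a fitted drift within 5% overall for each compound. Losses reversed by warming and mixing call for a warmer tray, stronger solvent or dilution, and irreversible ones for better protection or shorter batches.

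3. Separate on C30 with a methanol/MTBE/water gradient. Assign peaks by absorbance spectrum, disappearance on saponification and APCI-MS. Without MS, report monoester and diester groups, since absorbance cannot identify the fatty acids.

4. Calibrate with free xanthophylls and lutein or zeaxanthin dipalmitate, checking stocks by absorbance and chromatographic purity. Esterification barely changes molar absorptivity, so calculate in moles.

5. Use six to eight levels with 1/x or 1/x² weighting, requiring back-calculation within 10%, or 20% at the quantification limit. If the top bends, narrow the range and validate dilution.

6. Spike each matrix with ester at three levels, in triplicate on three days. Aim for 80 to 110% recovery in foods, with repeatability within 10% RSD and intermediate precision within 15%. For supplements, aim for 95 to 105%, 3% and 5%, respectively. Free xanthophyll should not rise after spiking.

7. Compare molar totals in real samples with saponified results, expecting agreement within 15% after allowing for saponification losses.

In routine batches, confirm the tray is at 20 °C, randomise samples and include a blank, an extracted control and an ester-rich QC every ten injections and at the end. Repeat any bracket drifting over 10%. A free lutein QC alone would miss ester precipitation.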